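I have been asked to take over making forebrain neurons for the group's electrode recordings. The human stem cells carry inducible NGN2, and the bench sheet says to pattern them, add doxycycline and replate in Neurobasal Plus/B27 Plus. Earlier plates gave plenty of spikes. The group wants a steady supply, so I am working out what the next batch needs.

Freshly induced neurons still respond to regional cues, so my replating medium helps decide what they become. Going directly into Plus pushes even patterned cells toward a posterior fate, and spikes won't warn me. I'll complete four to six days of patterning before doxycycline, preferably six, then replate in ordinary Neurobasal with retinoid-free B27. Plus can start a week later, when it supports firing with little effect on identity. At two weeks, I'll look for abundant FOXG1 and TBR1 and low HOXA1 before calling the cells forebrain.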